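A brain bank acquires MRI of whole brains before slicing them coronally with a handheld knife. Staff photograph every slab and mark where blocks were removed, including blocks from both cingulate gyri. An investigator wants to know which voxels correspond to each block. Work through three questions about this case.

**1. The usual fit treats each face as one gently curved surface, but can misalign medial tissue. Why?**

Handling widens or narrows the fissure, and one hemisphere probably shifts ahead of the other. The matching MRI depth then changes abruptly at the midline. Stretching within the plane merely distorts anatomy from the wrong level.

**2. What should replace it?**

Run two registrations, each restricted to one hemisphere's 3D mask, minimizing distances between modality independent neighborhood descriptors. Progress through rigid, affine and in-plane fits, the last using about 32 control points. Finally, free all three displacement components at once. Depth displacement can reach 6 to 7 mm, so a 3 mm cap is too tight. Merge the results using T = wT_left + (1 − w)T_right, where w declines smoothly from one on the left to zero on the right.

**3. How would you know it worked?**

Gray-white contours should agree on both sides and medially, and the Jacobian should show no folding. Evidence for merging rests on inspection, so measure error at landmarks unused in fitting.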